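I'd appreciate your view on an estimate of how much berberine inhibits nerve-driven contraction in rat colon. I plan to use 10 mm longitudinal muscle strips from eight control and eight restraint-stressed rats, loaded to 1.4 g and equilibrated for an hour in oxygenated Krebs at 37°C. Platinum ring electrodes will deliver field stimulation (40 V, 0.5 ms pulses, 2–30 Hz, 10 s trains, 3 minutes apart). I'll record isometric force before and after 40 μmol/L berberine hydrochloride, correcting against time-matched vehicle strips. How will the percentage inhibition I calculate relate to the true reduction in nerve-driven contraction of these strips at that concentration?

Your vehicle-corrected percentage should be a good estimate of the true reduction in nerve-driven contraction at 40 μmol/L, within ordinary variation between strips and animals.

The main thing that could bias it is direct electrical excitation of the muscle. If a substantial part of the response bypassed the nerves and resisted berberine, you would underestimate the inhibition. That is unlikely with 0.5 ms pulses. Enteric axons are readily excited by pulses this brief, whereas smooth muscle membrane charges slowly and generally needs pulses many times longer. A setting of 40 V across ring electrodes in Krebs, at 2–30 Hz, is ordinary for nerve stimulation. Even if 5% of the response were direct and wholly resistant, a true inhibition of 50% would read as 47.5%. Tetrodotoxin at the end of a run can document the neural origin, but I would not expect it to change your estimate.

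The remaining design supports the comparison. Each strip serves as its own reference, which cancels differences in size and initial force, and the time-matched vehicle strips account for rundown and solvent effects.

At each frequency, measure evoked force above the pre-train baseline and calculate inhibition as 100 × [1 − (after/before with berberine)/(after/before with vehicle)]. Use vehicle strips from the same group, preferably the same rat, and average within animals so that you compare eight control values with eight stressed values.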